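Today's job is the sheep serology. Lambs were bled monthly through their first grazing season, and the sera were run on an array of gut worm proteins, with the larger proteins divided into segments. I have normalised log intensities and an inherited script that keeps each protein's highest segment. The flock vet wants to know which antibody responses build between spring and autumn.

That script could miss a developing response. A segment that is already high in spring, perhaps saturated, can win every month while the others climb beneath it, so a consistent winner proves nothing. I will correlate each protein's segment pairs across months within each lamb, average over pairs and lambs, and plot bright proteins that correlate no better than background ones. Wherever a flat leader hides changing segments, I will average all the log signals, leader included. I don't know that worm antigens behave this way, so the plots must decide.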